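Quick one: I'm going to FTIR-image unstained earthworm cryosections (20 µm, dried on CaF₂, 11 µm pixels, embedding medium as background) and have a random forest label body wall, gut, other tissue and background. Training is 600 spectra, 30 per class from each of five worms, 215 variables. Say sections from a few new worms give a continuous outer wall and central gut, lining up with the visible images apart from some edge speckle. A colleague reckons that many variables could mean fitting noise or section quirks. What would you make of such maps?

A random forest averages many trees, each grown on resampled spectra and random subsets of variables, so chance patterns tend to cancel. Your 215 variables are also strongly correlated, amounting to far fewer independent protein, lipid and carbohydrate features, and training on five worms dilutes any one section's quirks.

If the forest had mainly learned noise or quirks, new worms would give scattered labels or whole regions wrongly assigned. It classifies each pixel without knowing its position, so overfitting wouldn't draw a continuous wall and central gut matching the visible images. I'd accept these as sound maps of the gross anatomy. Edge speckle is expected where 11 µm pixels straddle two materials.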